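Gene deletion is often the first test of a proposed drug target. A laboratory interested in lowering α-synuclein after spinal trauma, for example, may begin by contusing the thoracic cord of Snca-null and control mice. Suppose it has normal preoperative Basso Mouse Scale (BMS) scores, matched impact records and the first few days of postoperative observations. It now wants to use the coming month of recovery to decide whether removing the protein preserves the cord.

The recovery curve alone can reverse the verdict. Null mice may spare more axons yet settle about two BMS points lower, probably because injury uncovers a previously compensated weakness in dopamine drive. Neither normal shams nor normal activity rules this out.

The remedy is to stimulate the receptors directly. On days 7 and 14, blinded raters assess both genotypes immediately before and 15 minutes after intraperitoneal SKF-81297, a D1/D5 agonist, at 1 mg/kg. Each animal's change is calculated and the genotypes are compared, preferably against randomized vehicle groups. Raters note plantar stepping (BMS of at least 4), and movement time is recorded for 10 minutes with and without drug. Post-injection scores stay off the recovery curve.

Short-lived improvement restricted to null mice, with activity unchanged, points to surviving circuits that receive too little drive. Similar improvement in both groups suggests general facilitation, while no response is inconclusive.

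Preservation is judged separately from axon and neuron counts, analysed by sex. Because the challenge has had little validation, it is worth checking whether equally impaired controls also respond.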